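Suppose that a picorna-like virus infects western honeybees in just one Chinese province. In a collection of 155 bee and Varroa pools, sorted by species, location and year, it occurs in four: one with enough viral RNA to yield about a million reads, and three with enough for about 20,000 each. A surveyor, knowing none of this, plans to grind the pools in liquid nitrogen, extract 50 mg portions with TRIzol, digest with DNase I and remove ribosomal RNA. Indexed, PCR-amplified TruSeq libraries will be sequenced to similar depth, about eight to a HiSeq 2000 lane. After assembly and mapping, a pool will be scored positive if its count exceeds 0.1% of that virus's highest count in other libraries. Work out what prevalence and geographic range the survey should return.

What we count is reads that match the virus and carry a library's index. The richest pool sets a cutoff of 1,000 reads for all the others, so the three pools with 20,000 clear it twentyfold. The richest is itself compared with 0.1% of 20,000, or 20 reads, and passes easily.

Now what would we see in a virus-free pool? Usually nothing, but one sharing a lane with the rich library could inherit reads through index errors or mixed clusters. To pass, it would need more than 0.1% of that library's viral reads, equivalent to about 0.7% misassignment spread over seven neighbours. The HiSeq 2000 uses non-patterned flow cells and bridge amplification, without the elevated index hopping of later patterned instruments. With libraries amplified separately, we would roughly expect zero to a few hundred stray reads per neighbour, below the cutoff. The weaker positives would contribute fiftyfold less.

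Carryover during grinding or extraction could give the same signal. At comparable RNA yields, however, we would need about 50 micrograms of the richest powder in another 50 mg portion. A dirty mortar could do that, but ordinary cleaning should keep transfer well below it, and nothing here suggests such a lapse.

We should therefore get four positive pools out of 155, about 2.6%, all in western honeybees from the one province. Trace reads may appear elsewhere but should score negative. That percentage describes pools, and does not give the fraction of individual bees infected.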